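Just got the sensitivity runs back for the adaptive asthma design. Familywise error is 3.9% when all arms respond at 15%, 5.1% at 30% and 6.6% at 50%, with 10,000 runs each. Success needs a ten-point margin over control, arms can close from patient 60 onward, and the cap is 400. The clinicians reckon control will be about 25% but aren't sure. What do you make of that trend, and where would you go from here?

That trend is what I would expect from a fixed ten-point margin, and it does not suggest a bug. Binary outcomes are noisiest at 50%, so chance clears the margin more often there. With 50 patients per arm, the standard error of a difference is about 7 points at 15%, 9 at 30% and 10 at 50%. If arms close by expected loss and can still win, closing them early probably adds to this by preserving lucky results.

Simulation error is only about 0.2 percentage points, so the rise is real, although 5.1% is indistinguishable from 5%. Interpolating gives about 4.7% at the clinicians' estimate, which leaves little room for them to be wrong. Assuming your limit is 5%, I would recalibrate.

1. Agree a plausible control range, perhaps 15% to 40%, using recent trials with the same endpoint. Placebo response in asthma can be substantial, so include 50% unless you can justify excluding it.
2. At the worst rate in that range, run to 400 with and without arm closure, and check whether false positives cluster in trials with an early closure. If closure causes the excess, delay it one batch at a time, perhaps to patient 120 or 150, and try keeping control open. This may cost less power than a stricter threshold alone.
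3. If error is still too high, keep the clinical margin and tighten the evidence needed for success at that rate. Raise the posterior probability threshold, or add one if success rests only on the observed difference. Aim for about 4.5%. If you saved trial-level results, you can test final thresholds without rerunning. Tune any whole-trial stopping rule last.
4. Confirm with about 50,000 fresh runs per null rate. Recheck power and average sample size too, including cases where only one treatment works. Power needs a true effect above ten points, since one exactly on the margin will clear it only about half the time.

If protecting the whole range costs too much power at 25%, use a criterion that scales with the variance, such as a calibrated probability of any benefit, with the ten points as a secondary requirement. Raising the cap is the fallback.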